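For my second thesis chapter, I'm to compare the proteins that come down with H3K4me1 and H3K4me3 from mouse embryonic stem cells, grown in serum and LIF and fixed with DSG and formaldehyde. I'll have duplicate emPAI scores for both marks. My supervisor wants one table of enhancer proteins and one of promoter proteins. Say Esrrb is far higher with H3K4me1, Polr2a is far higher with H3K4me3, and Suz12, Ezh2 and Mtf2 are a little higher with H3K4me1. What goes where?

Suz12, Ezh2 and Mtf2 all belong to PRC2. In these cells that Polycomb complex scores slightly higher with H3K4me1 even though ChIP-seq puts it at promoters, so sorting by the larger number would misfile all three. Their agreement adds no independent support, since they travel together.

I'll flag every Polycomb subunit, add an H3K4me3/H3K4me1 column for all proteins, and leave near ties ambiguous until ChIP-seq decides them. Esrrb goes in the enhancer table and Polr2a in the promoter table. PRC2 joins Polr2a, with ChIP-seq cited as the basis.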